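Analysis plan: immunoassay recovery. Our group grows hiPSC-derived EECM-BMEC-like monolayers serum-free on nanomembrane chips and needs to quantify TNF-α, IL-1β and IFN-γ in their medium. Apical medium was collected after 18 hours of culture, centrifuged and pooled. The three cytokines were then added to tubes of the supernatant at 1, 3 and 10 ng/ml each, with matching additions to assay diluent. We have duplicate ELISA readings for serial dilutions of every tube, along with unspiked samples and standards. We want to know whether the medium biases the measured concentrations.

Analyze all three levels as an ordinary spike recovery experiment, keeping the ng/ml concentrations as prepared.

Such concentrations are a concern when the mixture sits overnight on living, serum-free EECM-BMEC-like monolayers. Those can lose cells at only 50 to 100 pg/ml of each cytokine, so they need a titration from about 1 pg/ml and a coverage check. Here the cytokines went into supernatant after it had left the chips. No monolayer was exposed, and cytokine injury cannot have shaped these readings.

The analysis will proceed as follows for each cytokine.

1. Fit a four-parameter logistic curve to the standards on each plate, and confirm that their back-calculated concentrations meet the kit's specifications.
2. Compare duplicate wells and flag any pair that exceeds the kit's precision limit.
3. Interpolate only readings within the quantifiable range, then multiply by the dilution factor. If every dilution of a sample reads above that range, dilute it further and rerun it.
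4. Calculate percent recovery as 100 × (spiked result − unspiked result)/added concentration. Do this separately for supernatant and diluent, with 80 to 120% as the acceptance range.
5. Compare the two recoveries, since this answers the main question. Poor recovery in supernatant alone points to interference from the medium. Similarly poor recovery in both points to the stock, pipetting or a mismatch with the kit's calibrator.
6. Check that dilution-corrected concentrations agree across each series. Values that climb with dilution and then level off suggest that interference is being diluted away.

The report will give recovery at each level and the smallest dilution that performs acceptably. If bias persists at every usable dilution, we will prepare standards in matching medium and repeat the assay.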